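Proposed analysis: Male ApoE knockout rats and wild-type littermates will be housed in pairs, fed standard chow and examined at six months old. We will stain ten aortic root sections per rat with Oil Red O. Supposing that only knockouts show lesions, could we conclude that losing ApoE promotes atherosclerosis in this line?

Colleague's comment: Long studies of animals with a clearance defect can mislead if an imposed burden overwhelms some and leaves only the hardiest for scoring. A Paigen diet with 21% fat, 1.25% cholesterol and 0.5% cholic acid can even kill all the knockouts within two weeks, probably through lipid overload and lung edema. That outcome varies among laboratories, so enriched diets call for a survival check.

Here no such burden is imposed. Your rats eat chow, on which knockouts reach six months with high cholesterol and mild root lesions.

The conclusion would therefore stand. Proceed as written, spacing sections about 180 µm apart and comparing each rat's mean plaque area as a percentage of root area.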